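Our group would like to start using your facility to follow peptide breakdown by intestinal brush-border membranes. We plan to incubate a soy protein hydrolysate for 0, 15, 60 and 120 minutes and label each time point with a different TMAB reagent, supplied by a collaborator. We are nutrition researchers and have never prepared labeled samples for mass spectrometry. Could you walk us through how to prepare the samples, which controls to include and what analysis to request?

Start with one pilot series, then run three independent incubations.

1. Try 1 mg/mL hydrolysate with 0.1 mg/mL membrane protein in phosphate buffer, pH 7.2, at 37°C. Avoid Tris and ammonium buffers, which consume TMAB.
2. Heat equal aliquots from each time point at 95°C for 10 minutes, then centrifuge. For time zero, use preinactivated membranes.
3. Add freshly dissolved TMAB in portions, following your collaborator's amounts and maintaining pH 9 to 9.5.
4. Quench with glycine before pooling, treat with hydroxylamine to remove tags from tyrosine, then acidify and desalt on C18.

Include hydrolysate-only and membrane-only incubations, reversed labels in one replicate, and identical aliquots each labeled with one of the four tags.

Request high-resolution LC-MS/MS, a no-enzyme search against soy and the membrane species, labeling efficiency and MS1 quantification. Include tyrosine/histidine iodination and cysteine cyanylation in the search, since TMAB impurities can cause these and mimic breakdown. Leave all peptides containing these residues unquantified, even unmodified forms, unless your identical aliquots show equal signals and negligible side products. Freeze unlabeled backups for repeats or label-free measurement of those peptides.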